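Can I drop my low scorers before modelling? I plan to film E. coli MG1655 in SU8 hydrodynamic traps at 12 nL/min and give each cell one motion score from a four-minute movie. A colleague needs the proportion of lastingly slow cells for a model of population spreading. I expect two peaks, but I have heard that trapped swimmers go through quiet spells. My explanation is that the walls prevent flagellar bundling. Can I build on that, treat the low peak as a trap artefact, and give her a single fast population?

Your colleague needs a lasting property of cells, and a four-minute average cannot separate that from a passing state. Trapped MG1655 does switch, with about a threefold change in signal, but some cells stay slow throughout. Dropping the low peak loses those, while counting all of it includes good swimmers caught in a lull.

Hindered bundling is possible, but so are sticking, shifts in position and motor pauses. Build your plan on individual time courses, which serve whatever the cause.

1. Film by phase contrast at 50 frames per second. Extract each trap's mean intensity and trim off entry and exit.
2. Slide a 5-second window along the trace and calculate M(t) = SD(window)/SD(empty trap), where SD is standard deviation.
3. At the same flow, record dead cells and MG1655 stopped with 20 μM CCCP. Expect whole-movie scores near 2, against 4 and 12 for your peaks. The controls overlap the low peak, so apply no nonmotile cutoff beforehand.
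4. Plot M(t) for the low scorers. This matters most: if many reach the high level, the peak overcounts slow cells. If they stay low even in longer movies, keep your scores and compare them with the controls.
5. For switching cells, try a classification, though it is not established as more accurate. Pool the windows with cells weighted equally, fit two Gaussians, and put the threshold where their weighted densities cross. Find q, each cell's fraction of windows below it. Start with q above 0.9 as persistently slow, below 0.1 as persistently fast, and the rest as switching.
6. Vary the window, cutoffs and movie length. A slow fraction that keeps falling with length is an upper bound. Resample cultures and cells for uncertainty, since overlapping windows are dependent.

M is not a speed, and carrying these fractions over to free swimming needs its own check. Keep the low scorers, and send her time spent slow and the persistently slow fraction separately, with the recording length.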